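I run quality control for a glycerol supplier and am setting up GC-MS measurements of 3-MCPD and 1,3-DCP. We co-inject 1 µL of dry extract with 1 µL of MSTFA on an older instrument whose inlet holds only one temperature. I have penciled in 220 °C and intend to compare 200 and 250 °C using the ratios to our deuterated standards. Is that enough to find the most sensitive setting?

All three settings are probably too hot. MSTFA boils at about 130 °C and needs to linger in the liner to react, so the response is likely to peak nearer 100 °C. Your ratios would also look flat, because the deuterated compounds are affected equally.

Run 70, 100, 130, 170 and 220 °C in quadruplicate, with 60 seconds splitless, a 60 °C oven, a deactivated retention gap and propylene carbonate as keeper. Findings differ among laboratories, so confirm the optimum this way before adopting it.

For comparison, heat standard 1:1 with MSTFA in an unpierced vial at 70 °C for 60 minutes. Divide your raw areas by its areas, correcting for the amount injected, and select on the poorer analyte's yield and scatter.

Expect just a third to a half. A slow ramp from a cool start with a longer splitless time can improve that, but requires a programmable inlet. Partial conversion is workable if you add the labels before extraction and calibrate identically. Finish with reporting-limit spikes and blanks after high standards.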